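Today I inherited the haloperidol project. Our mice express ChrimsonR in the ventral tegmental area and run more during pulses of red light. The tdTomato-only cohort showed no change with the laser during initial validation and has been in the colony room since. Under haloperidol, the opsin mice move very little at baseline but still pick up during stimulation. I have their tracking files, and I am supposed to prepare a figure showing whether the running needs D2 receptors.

I need the tdTomato mice back. They ignored the laser while undrugged, but haloperidol might change that, and light-off periods cannot tell me. Evidence for such artefacts is limited, so I will measure it here.

Both cohorts will get drug and vehicle, counterbalanced with washout, with matched light and prior exposure. I will calculate light-on minus baseline distance per minute, then subtract the control mean from the opsin mean within each treatment. Only a reliably positive difference under haloperidol shows survival. Until then, my caption must say that a nonspecific light response cannot be excluded.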